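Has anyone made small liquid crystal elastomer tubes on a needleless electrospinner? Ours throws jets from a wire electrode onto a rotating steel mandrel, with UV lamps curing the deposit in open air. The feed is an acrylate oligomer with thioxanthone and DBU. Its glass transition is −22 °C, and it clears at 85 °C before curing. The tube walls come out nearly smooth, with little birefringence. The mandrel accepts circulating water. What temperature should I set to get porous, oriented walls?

Aim for about 50 °C at the mandrel surface, comfortably below your clearing point. Cold water sounds helpful, but whichever spinner you use, only crosslinking fixes fibers this soft, and cooling slows it. Your smooth walls suggest that they merge before gelling. Moderate heat apparently speeds curing enough to outweigh the extra flow, helping both definition and alignment.

The evidence is thin and that temperature is only a starting point, so make one tube warm and another unheated. Wash them in dichloromethane, then examine each by both electron and polarized microscopy.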